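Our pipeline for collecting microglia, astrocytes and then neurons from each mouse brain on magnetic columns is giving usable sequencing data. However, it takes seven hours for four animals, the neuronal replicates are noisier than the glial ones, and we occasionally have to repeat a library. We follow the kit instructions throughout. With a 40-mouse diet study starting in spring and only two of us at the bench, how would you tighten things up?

I'd take neurons off the columns and use nuclei from frozen tissue. Adult neurons tolerate dissociation poorly, and yours wait longest and are collected by depletion, so variable damage, yield and purity probably explain the noise. Snap freeze one hemisphere for later NeuN sorting and use the other for glia. Pilot this on three or four mice to check glial yields, bearing in mind that nuclear data won't be directly comparable with your existing results.

If you need whole cells, split the suspension and run neuronal depletion alongside the glial selections, provided you have neurons to spare. Yield and purity vary between labs, so first count cells and check your existing neuronal data for endothelium (Cldn5, Pecam1) and oligodendrocytes (Olig2), which can escape depletion. If endothelium persists, try 10 µL of CD31 MicroBeads with the anti-biotin beads. For oligodendrocytes, try prior anti-O4 depletion. Recheck markers and recovery before spring.

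Either way, time one run to find the waiting periods. Label tubes the day before, dissociate all four samples together, and have one person run columns while the other handles spins and lysis. Keep cells cold after digestion, and lyse and freeze each fraction immediately.

Plan ten days of four mice, with diets balanced within each day, order randomized, and collection time and fasting held constant. Stagger diet starts so exposure is equal.

Extract RNA and make libraries later in balanced batches, using one low-input kit and a fixed input per cell type. Check RNA on a Pico chip first and reserve half, so that repeating a library never costs you a mouse.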